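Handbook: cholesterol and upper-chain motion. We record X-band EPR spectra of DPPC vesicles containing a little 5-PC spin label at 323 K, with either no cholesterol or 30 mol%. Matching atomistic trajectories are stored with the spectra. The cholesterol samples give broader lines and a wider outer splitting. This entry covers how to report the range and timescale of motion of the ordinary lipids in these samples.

Expect cholesterol to order the upper chain strongly while barely changing its correlation time, even as the label slows about twofold. Copying the label's slowdown therefore exaggerates the effect.

1. Build unit axes u from the cross product of the label's two N–C bonds, and of the host's two C–H bonds at sn-2 carbon 5. A single C–H bond tracks different motion and can suggest a speed-up.
2. Calculate C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and time origins, with P2(x) = (3x² − 1)/2. Confirm a plateau, because it determines the order parameter S.
3. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Report S and the effective time wτ1 + (1 − w)τ2 separately. This matters most, because a cone model with fixed diffusion turns higher order into a host speed-up that does not appear.
4. Compare label and host at each composition, since their time ratio changes.
5. Validate the label with converged predicted spectra and the host with NMR relaxation, since EPR sees only the label.

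Results from other labs are mixed, so check this pattern in your own trajectories. Do not apply it to gel phases.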